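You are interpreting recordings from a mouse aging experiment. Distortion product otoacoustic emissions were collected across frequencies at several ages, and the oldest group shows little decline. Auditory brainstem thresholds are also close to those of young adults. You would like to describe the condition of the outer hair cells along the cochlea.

An emission reflects the combined activity of whichever cells contribute, and it does not reveal their number. In old, well-hearing mice, it can persist with only a quarter to a half of the local outer hair cells remaining. Thresholds may also shift little. Because the apex can deteriorate first, be most cautious at low and middle frequencies.

Assess survival anatomically. Save young, intermediate and old cochleae of one strain, preferably from tested ears, and label whole mounts with phalloidin and a hair cell marker. At measured positions from apex to base, count each hair cell type over 100 micrometers, sampling more where loss is uneven. Divide old density by mean young density at each position and multiply by 100. When this conflicts with the emissions, verify the location and surrounding fields, then accept verified counts. Softer tones may reveal a deficit.

These proportions come from males of one strain, and yours may differ. Until you have counts, say that substantial loss cannot be excluded, and avoid claiming regionally "preserved outer hair cell function."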